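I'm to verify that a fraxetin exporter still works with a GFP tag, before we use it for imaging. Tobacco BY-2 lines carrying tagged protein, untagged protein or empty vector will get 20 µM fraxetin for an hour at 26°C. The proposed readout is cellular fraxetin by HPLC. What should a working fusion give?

I'd be watching the starting material while it is free to become something else, and a selective detector treats such conversions as disappearances. Photoelectron experiments can similarly overlook a well-populated molecular state, perhaps because the light is too low in photon energy to eject its electron.

My hidden population is stored fraxetin glycoside. As it happens, an exporter can cut this dominant pool severalfold while free fraxetin goes up. A working fusion could thus read above the vector control, apparently importing, and I might reject it.

I can make a firm prediction only for parent and conjugates together. I'll assay cells and medium before and after β-glucosidase, verify complete hydrolysis, and check molar recovery. At matched density, a functional fusion should resemble the untagged exporter, retaining less of the total than vector cells and leaving more in the medium.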